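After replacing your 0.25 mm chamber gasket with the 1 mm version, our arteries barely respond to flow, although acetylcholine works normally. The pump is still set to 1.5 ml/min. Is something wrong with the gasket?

The gasket is probably fine, but the deeper channel has cut your shear about 16-fold. Wall shear in a parallel-plate chamber is 6μQ/(wh²), where μ is viscosity, Q is flow, w is width and h is height, so quadrupling the height leaves a sixteenth of the stimulus. The normal acetylcholine response fits healthy endothelium that barely feels the flow.

You have three options:

- Refit the 0.25 mm gasket and stay at 1.5 ml/min. I'd do this unless you need the clearance, since it keeps your data comparable.
- Keep the 1 mm gasket and raise flow to about 24 ml/min, assuming the same width. Test without tissue first, checking for leaks and pulsation and that the heater and outflow keep up.
- Use a 0.5 mm gasket at about 6 ml/min if you only need a little more room.

If the artery sits proud of the chamber floor, use the gap above the tissue as h. For tissue 0.1 mm thick, that has gone from 0.15 to 0.9 mm, so the drop could approach 36-fold and even 24 ml/min may fall short.

To confirm, run one artery at 1.5 ml/min with each gasket. If the thin one doesn't restore the response, collect the outflow for a minute to check delivery, and look for a poor seal letting buffer bypass the tissue.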